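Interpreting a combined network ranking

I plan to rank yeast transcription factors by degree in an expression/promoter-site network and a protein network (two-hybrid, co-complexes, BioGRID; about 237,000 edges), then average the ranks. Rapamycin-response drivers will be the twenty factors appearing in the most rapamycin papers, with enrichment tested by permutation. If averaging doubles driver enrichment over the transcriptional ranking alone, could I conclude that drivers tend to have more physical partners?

Let's ask what each ingredient measures besides its intended quantity. Counting rapamycin papers picks out biological importance, but it also picks out popular proteins. BioGRID records interactions that somebody looked for, so a popular factor has been tagged, used as bait and pulled down more often, and accumulates edges. The same paper can even supply both a rapamycin mention and an interaction. Research attention therefore feeds both our driver list and our protein ranking.

Could that produce a doubling? With twenty drivers, moving from three to six in the top group is enough. Recorded degree can differ by an order of magnitude between famous and neglected factors, so attention could easily do it. Having 237,000 edges doesn't even out the sampling, and ordinary permutation compares our famous factors with mostly less studied ones.

The assays add their own effects. Activation domains can trigger two-hybrid reporters without a partner, and co-complex purification credits a factor with subunits it never touches. These inflate some degrees, but they favour drivers less directly than attention does.

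So we couldn't conclude that drivers have more physical partners, because the doubling could readily appear with no true difference. We would have shown only that the combined ranking better recovers frequently studied factors. To test the biology, we should define drivers from a genome-wide rapamycin deletion screen, count partners from systematic screens with comparable bait coverage, and compare protein degree directly, permuting among factors matched for abundance and non-rapamycin publication count.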